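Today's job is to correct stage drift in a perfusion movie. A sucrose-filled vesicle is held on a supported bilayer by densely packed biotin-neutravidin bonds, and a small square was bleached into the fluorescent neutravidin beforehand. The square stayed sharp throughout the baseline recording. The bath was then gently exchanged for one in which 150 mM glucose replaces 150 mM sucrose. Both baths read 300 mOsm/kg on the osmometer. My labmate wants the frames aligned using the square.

A hasty alignment could mistake movement of the linkers for movement of the stage, since a mark that resists diffusion need not resist force. I should settle whether anything here would push them.

The danger comes with a strong hyperosmotic shock, around 100–150 mM of extra solute for these bonds. Water leaves the vesicle and collects in blisters within the contact. The stretched bonds then slide aside intact, opening dark holes that could distort a bleached landmark.

Here, though, one sugar replaces another, and both baths measure 300 mOsm/kg. Neither sugar crosses the membrane appreciably during a short movie. There is no osmotic jump to inflate blisters, so the baseline stability of the square is a fair guide to its behaviour after the exchange.

I will register the movie in the ordinary way. I will crop around the square, cross-correlate each frame with a baseline reference, and apply the opposite of each measured shift to the full frame. Then I will play back the aligned stack and send it over with the offsets.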